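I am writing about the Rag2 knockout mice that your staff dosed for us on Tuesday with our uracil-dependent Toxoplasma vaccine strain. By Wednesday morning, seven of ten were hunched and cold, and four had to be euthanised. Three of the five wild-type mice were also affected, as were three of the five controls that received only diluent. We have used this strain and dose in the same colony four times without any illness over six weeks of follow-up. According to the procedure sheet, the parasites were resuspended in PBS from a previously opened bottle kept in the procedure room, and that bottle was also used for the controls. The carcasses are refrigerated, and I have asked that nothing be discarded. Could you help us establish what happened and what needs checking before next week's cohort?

I'm sorry about your mice. The likeliest cause is bacteria or endotoxin in the opened PBS, since diluent alone caused illness and overnight collapse is too fast for toxoplasmosis. Less likely, the bottle held the wrong solution, such as 10x PBS, or disinfectant residue.

The survivors need veterinary review now for warmth, fluids and possible antibiotics. We should also do the following today:

- Quarantine the bottle and trace any other animals given it.
- Send the PBS and leftover inoculum for Gram stain, culture and endotoxin testing, alongside unopened PBS. A negative culture does not exclude endotoxin.
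- Measure pH and osmolality, which quickly exposes a wrong concentration.
- Necropsy the carcasses before they deteriorate, taking heart blood and spleen cultures and histology, and checking for injection injury. Matching organisms in mice and bottle would be strong evidence.
- Check uninjected mice in the room. Illness there would point to water, temperature or colony infection.

For next week, use unopened, endotoxin-tested PBS in single-use aliquots and fresh parasites from a culture checked for contamination. If the cause remains unclear, I'd postpone and agree a small diluent-only pilot with the vet, observing preparation and dosing.

We should report this as an adverse event, and I'd exclude the survivors from your immunological analysis, since their responses may be altered.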